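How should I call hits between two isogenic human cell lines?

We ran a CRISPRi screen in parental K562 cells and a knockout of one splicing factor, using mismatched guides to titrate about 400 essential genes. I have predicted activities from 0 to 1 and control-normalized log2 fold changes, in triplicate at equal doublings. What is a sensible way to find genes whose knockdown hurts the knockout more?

Best answer: The standard choice is area between the two dose-response curves, but it can overlook genes that are very sensitive already and get worse. Their curves overlap at the floor everywhere except at the lowest activities.

Keep area, and add f_knockout(0) − f_parental(0) for all genes, where f is a sigmoid fitted to fitness versus predicted activity. Don't constrain f(0) to zero, since your weakest guides may still repress. Bootstrap both scores, including replicate variation, and report the union of genes with either 95% interval wholly below zero. An intercept hit needs no support from area.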